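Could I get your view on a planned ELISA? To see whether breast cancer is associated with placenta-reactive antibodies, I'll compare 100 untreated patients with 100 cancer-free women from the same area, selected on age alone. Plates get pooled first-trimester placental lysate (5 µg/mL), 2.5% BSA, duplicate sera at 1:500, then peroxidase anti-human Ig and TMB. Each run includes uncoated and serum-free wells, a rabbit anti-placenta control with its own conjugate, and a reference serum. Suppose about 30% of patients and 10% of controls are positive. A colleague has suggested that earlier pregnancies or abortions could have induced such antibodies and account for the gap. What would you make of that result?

Your colleague's mechanism is possible, since pregnancy can induce antibodies to paternal and placental antigens. To explain the gap, though, pregnancy history must differ greatly between the groups. Suppose roughly 80% of controls have ever been pregnant and all the positives are among them. That gives a positivity rate of 12.5% after pregnancy, so even if every patient had been pregnant, you would expect only about 13% positive, far short of 30%.

A less common exposure, such as abortion, does little better. If it raised positivity from 5% to 40%, you would need about 14% of controls and 71% of patients exposed. That imbalance is implausible in women of the same age and area. Breast cancer is associated with slightly fewer births, if anything, and has no established association with abortion. Many pregnancy-induced antibodies also wane over the intervening years.

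I also considered maternal IgG in the lysate, which your conjugate would detect. It would add the same background to both groups, and lysate-coated, serum-free wells will reveal it. Unless it uses up much of the assay's range, it is harmless, and it cannot create the gap.

I would read the result as a real association between breast cancer and placenta-reactive antibodies, with an odds ratio of about 3.9 (95% interval roughly 1.8 to 8.4). Reproductive history is worth recording, but it is very unlikely to account for that difference. The result would not yet show that the antigens are placenta-specific or that the tumour induced the antibodies.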